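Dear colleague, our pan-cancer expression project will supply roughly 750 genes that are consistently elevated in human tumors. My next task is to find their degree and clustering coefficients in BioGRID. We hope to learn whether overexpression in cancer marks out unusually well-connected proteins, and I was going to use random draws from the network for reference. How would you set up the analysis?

Cancer gene lists are enriched for some functions and depleted for others, and certain functions have their own typical network positions. Random draws therefore mix cancer involvement with functional makeup. Matching that makeup shrinks most differences and can reverse one, while many hold up.

I would prepare the network by deleting self-interactions and proteins above degree 500. Annotate it with GO biological process terms, leaving out IEA and IPI evidence. Use terms having 500 or more genes and no child that large, and restrict everything to annotated genes.

For each control, sample non-disease genes to equal your retained list. Score the sample by summing squared differences from your per-term counts, then accept random one-gene replacements whenever they lower that score. Finish at zero or 100,000 proposals. Produce 1,000 of these controls, reviewing their fit and overlap, plus 1,000 random ones.

Test both measures empirically at the lower quartile, median and upper quartile. I expect degree to remain elevated. Tabulate both baselines, and quote the excess over matched controls as your cancer finding.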